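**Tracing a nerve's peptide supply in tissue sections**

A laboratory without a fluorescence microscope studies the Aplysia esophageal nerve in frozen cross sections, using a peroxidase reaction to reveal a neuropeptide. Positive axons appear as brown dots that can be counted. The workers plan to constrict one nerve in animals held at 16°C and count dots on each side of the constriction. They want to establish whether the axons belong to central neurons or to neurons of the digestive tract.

A count made the day after surgery would probably show similar numbers on both sides, inviting the mistaken conclusion that both ends contribute equally. Fast transport suggests that a day is ample for peptide to collect at an obstruction, but in this nerve no such accumulation need appear. What reveals the source is the disappearance of staining from disconnected axons. This takes about three days, probably because it depends on degeneration, and sectioning the tissue does nothing to shorten the wait.

1. Anesthetize the animal and keep its body in cooled, aerated seawater. Reach the buccal mass through a 1-1.5 cm incision in or just above the foot.
2. Tighten 6-0 silk around one esophageal nerve, halfway from the ganglion to the first branches, so that it is effectively severed. Spare the opposite nerve.
3. Close with sutures and cyanoacrylate. Feeding should return after a day.
4. **Maintain the animal at 14-16°C for 72 hours.** Two days is too short to be dependable.
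5. Remove the ganglion with both nerves and fix overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer.
6. Section at several levels along each segment and at matching levels of the spared nerve, recording orientation. Develop all slides for the same time.
7. Compare the number and darkness of dots with the control at each level. Counts across the knot alone cannot show which side changed.

Depletion between ganglion and knot points to mostly peripheral neurons, whereas depletion beyond the knot points to central ones. Surviving dots may be incompletely degenerated axons or axons from the other source. Confirm the assignment with biocytin backfills and peptide staining in several specimens.

The interval rests on sparse, qualitative evidence for a single peptide. Check it with a longer survival time when animals are available.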